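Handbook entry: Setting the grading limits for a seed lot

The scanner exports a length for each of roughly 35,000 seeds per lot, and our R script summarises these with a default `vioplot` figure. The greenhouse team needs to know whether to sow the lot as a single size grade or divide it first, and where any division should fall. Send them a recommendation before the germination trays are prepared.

Usually one bulge is taken to mean one grade, but `vioplot` can blur together size classes roughly 2.5 within-class standard deviations apart, even in lots this large.

1. Run `diptest::dip.test(lengths)`, because it does not depend on smoothing. Use unrounded lengths, since heavy rounding distorts it.
2. Draw `DataVisualizations::MDplot(lengths)` and a fine histogram, which can reveal merged peaks.
3. If p is small and both plots show a valley, recommend dividing there.
4. Otherwise, report that no clear division was found, since closely spaced classes can still share one peak.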